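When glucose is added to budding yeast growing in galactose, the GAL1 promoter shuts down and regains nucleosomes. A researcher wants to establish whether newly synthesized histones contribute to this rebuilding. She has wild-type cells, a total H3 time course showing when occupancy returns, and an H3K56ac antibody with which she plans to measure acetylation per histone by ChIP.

Start with what makes one histone count in this assay. It must have reached the promoter, still be there, and still be acetylated when formaldehyde is added. If marked histones arrive at rate J and remain both bound and marked for a short average time T, then approximately:

acetylated fraction = baseline + (J × T)/(total H3 present)

A very short T keeps the fraction near baseline even when J is large. An unchanging signal thus cannot distinguish no delivery from prompt erasure. This appears to happen at a repaired double-strand break in yeast, where the ratio stays about level despite checkpoint signaling and rises only when sirtuins are inhibited. That evidence is slim and does not establish what happens at a promoter, but the relationship shows how to find out.

First, lengthen T. Add 25 mM nicotinamide to one of two matched cultures before the glucose, and maintain it throughout.

Second, sample while J is high. Inhibition does not prevent losses such as histone exchange, so any peak may soon disappear. At a break, one samples around the appearance of repaired DNA. Here, follow transcriptional shutoff and H3 return in both cultures, and harvest frequently across that interval.

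Third, account for the changing denominator. Precipitate H3K56ac and H3 from one extract, calculate R = (H3K56ac IP/input)/(H3 IP/input), and compare each value with that before glucose.

Fourth, watch the baseline. Plot a glucose-insensitive locus separately, since nicotinamide may raise acetylation everywhere. Active GAL1 may also start with enough H3K56ac to mask a modest increase. Check Rad53 phosphorylation in case treatment has introduced a checkpoint response.

A promoter-specific rise that requires nicotinamide supports delivery followed by rapid deacetylation, without identifying the enzyme or its rate. If both curves stay level, verify inhibition by immunoblotting bulk H3K56ac and validate the antibody in rtt109Δ cells. Total H3 remains the measure of whether nucleosomes returned.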